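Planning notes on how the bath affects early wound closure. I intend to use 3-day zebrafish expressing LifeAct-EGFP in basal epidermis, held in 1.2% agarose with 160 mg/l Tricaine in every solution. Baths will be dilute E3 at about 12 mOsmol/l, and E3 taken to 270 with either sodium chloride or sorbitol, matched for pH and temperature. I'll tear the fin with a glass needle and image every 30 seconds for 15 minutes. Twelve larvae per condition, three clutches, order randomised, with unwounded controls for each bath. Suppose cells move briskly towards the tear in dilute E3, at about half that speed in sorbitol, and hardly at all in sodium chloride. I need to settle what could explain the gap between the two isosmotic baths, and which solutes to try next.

Your two isosmotic baths both remove the osmotic gradient at the wound, but only sodium chloride also brings the outside ions close to those of interstitial fluid. The drop from E3 to sorbitol therefore fits an osmotic cue, and the further drop in salt suggests an ionic one. Larval skin transports ions and maintains a transepithelial potential, which a tear short-circuits. High external salt could alter that potential and the wound field, or cells could respond directly to losing sodium or chloride around them.

I did consider Tricaine, since it blocks voltage-gated sodium channels and can impair regeneration. It is the same in every bath, however, so it would have to interact strongly with salt to create this gap. Cells move briskly in its presence in E3, regeneration takes days, and epithelial sodium uptake relies mainly on other transporters. At roughly 0.6 mM with pH matched, it is an unlikely explanation.

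Unequal tonicity is another possibility, but sorbitol and sodium chloride both act as largely impermeant solutes over 15 minutes. Sorbitol would have to enter cells quickly to preserve half the response through swelling, and its low-chloride bath should, if anything, shrink them slightly.

I would read the gap as an ionic contribution on top of the osmotic one, with an electrical cue plausible but unproven. Try choline chloride or NMDG chloride, and sodium gluconate, all at 270 mOsmol/l with matched pH and free calcium, since gluconate binds calcium. Arrest only in sodium gluconate would implicate sodium, and arrest only in the chloride salt would implicate chloride. Arrest in both would suggest ionic strength or conductivity, while movement in both would mean that sodium and chloride are needed together. Mannitol would check for anything peculiar to sorbitol. Potassium chloride is less informative, because it depolarises and swells cells.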